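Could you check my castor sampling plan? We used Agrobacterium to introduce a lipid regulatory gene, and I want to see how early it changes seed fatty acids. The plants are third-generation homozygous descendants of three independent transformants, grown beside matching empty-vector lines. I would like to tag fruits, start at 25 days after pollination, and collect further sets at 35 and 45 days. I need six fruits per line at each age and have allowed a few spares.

Oil data come only from seeds that live until collection, so any treatment that kills young seeds restricts the schedule. That matters when Agrobacterium is injected into attached castor fruits that must develop for another three weeks. Injection at 20–30 days makes nearly all of them abort, so one waits until about day 40 and still expects to lose half or more.

Your seeds inherit the gene. Nothing punctures or infiltrates them, so you can begin at 25 days as proposed, with your ordinary allowance of spares.

Tag eighteen fruits per line plus those extras, spread across several plants. At each age, pick six along with controls of the same age and similar position on the plant. Dissect and freeze the endosperm promptly, check expression in one portion, and measure fatty acids in the rest using an internal standard. The youngest samples will hold little oil, so make sure you have enough tissue. Compare the lines with controls within each age, treating fruits from one plant as subsamples, and look for a change shared by all three lines.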